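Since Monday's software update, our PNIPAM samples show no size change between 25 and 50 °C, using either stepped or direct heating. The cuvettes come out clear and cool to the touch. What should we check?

Your samples almost certainly aren't being heated. A cuvette fresh from 50 °C should feel distinctly warm, and PNIPAM normally turns cloudier above about 32 °C. Given the timing, the update has probably disabled temperature control, reset your method or broken communication with the heater.

First, set 50 °C manually and watch the measured holder temperature rather than the setpoint. After ten minutes, check a cuvette of water with an independent thermometer. Meanwhile, stand some sample in water at 40 to 45 °C for a few minutes. Clouding confirms that it still responds, though very dilute samples may show little, so use the stock if you can.

If manual heating works, the fault is in the method. Rebuild it from scratch, checking that temperature control is enabled, that it waits to reach each setpoint, and that equilibration is around five minutes. Check for an automatic return to 25 °C too, which could also explain cool cuvettes.

If the water stays cool, restart the instrument and computer, then confirm that the software recognises the temperature controller and isn't in simulation mode. Check the cables and any external circulator. If that fails, or the display claims 50 °C while the water is cool, send the manufacturer your logs, version number and thermometer readings, and ask about matching firmware or a rollback. Back up your data and methods first.

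Once it's fixed, run a trusted batch at 25 and 45 °C, and flag all runs since Monday, as their recorded temperatures may be wrong.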